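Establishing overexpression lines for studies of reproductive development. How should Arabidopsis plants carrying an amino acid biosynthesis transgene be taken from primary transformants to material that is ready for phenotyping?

Aim for three independent, homozygous, single-locus T3 lines with confirmed overexpression in reproductive tissue. Allow about six months from T1 seed.

Select 20 to 30 T1 plants, confirm the transgene and harvest each separately. Note any reduced fertility, since keeping only good seed producers could discard your phenotype. Plate about 100 T2 seeds per line on selection and retain families segregating three resistant to one sensitive. Grow eight to twelve resistant plants from each promising family, then identify those whose T3 progeny are all resistant.

Measure transcript by RT-qPCR and the free amino acid in staged buds, choosing lines with a range of levels. Feedback inhibition can prevent accumulation despite abundant transcript, in which case an insensitive enzyme variant may be needed. The 35S promoter is weak in pollen and tapetum, so use a tissue-specific promoter if those are the targets. Recheck expression in T3, because even a single locus can contain repeats and become silenced. For proline specifically, 35S:P5CS lines can go silent around flowering. Before discarding them, try watering with 100 mM NaCl twice weekly from the onset of flowering, which can restore floral proline. This may not work in every line, so verify recovery against equally salted controls, since salt also induces native P5CS1.

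Bulk seed alongside wild type and null segregants or empty-vector controls, then phenotype in randomised trays without selection. Trust effects shared by independent lines. If homozygotes are sterile or never appear, maintain hemizygotes and test transmission with reciprocal crosses.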